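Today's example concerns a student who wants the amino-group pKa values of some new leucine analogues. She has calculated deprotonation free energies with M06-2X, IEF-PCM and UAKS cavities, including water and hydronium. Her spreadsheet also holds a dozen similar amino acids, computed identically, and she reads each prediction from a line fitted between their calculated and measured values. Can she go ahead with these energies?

Yes, she can. Recall when the solvent model needs changing. In unfitted predictions, IEF-PCM with these cavities tends to put pKa too high, and D-PCM with escaped-charge compensation reduces that bias. But her values come from a fitted line, whose intercept already absorbs any shared shift. After such calibration, IEF-PCM can do as well or better.

So she fits measured pKa = a × calculated pKa + b and applies it to the new compounds. She estimates uncertainty by leaving out each standard in turn, and confirms that her analogues fall within the calibrated range.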